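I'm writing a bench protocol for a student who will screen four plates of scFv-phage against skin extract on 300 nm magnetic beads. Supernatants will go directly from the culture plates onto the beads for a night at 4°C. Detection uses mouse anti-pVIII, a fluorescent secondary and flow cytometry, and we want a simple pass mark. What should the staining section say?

Your pass mark has to work without anyone knowing how much each sample contains. That's difficult whenever background rises with input, because a large dose of something inactive can score like something active. Here, generous cultures leave more phage clinging to the beads, and washing before the primary can send your student chasing them as hits.

Staining first can lower that background and level it across titres. The free phage probably tie up surplus antibody, while leaving enough to show binders. Have the student confirm this by trying both orders on phage lacking scFv at 10^8 to 10^10/mL.

If it holds, write: "Do not spin or wash after binding. Add anti-pVIII at 1 µg/mL and shake for one hour at room temperature. Pellet, wash once in PBS, and stain with secondary at 4 µg/mL. Shortlist clones with at least twice the average fluorescence of the control series."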